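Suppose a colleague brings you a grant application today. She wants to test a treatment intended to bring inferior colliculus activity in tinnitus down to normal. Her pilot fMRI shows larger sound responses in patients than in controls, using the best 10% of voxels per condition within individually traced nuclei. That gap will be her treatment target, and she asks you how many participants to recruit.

You will want to reach for the power formula: about 16 × variance / difference² per arm, for 80% power at a two-sided 5% level. But look at the denominator. Halve her gap and she needs four times as many people. And her gap might shrink or vanish if you simply outline the nucleus another way, because the border can matter more in patients than in controls.

So return to the pilot scans. Put a standard template beside tracings made blind to group. Inside each, choose the top tenth by condition-wise t, and again by one F-test across all conditions. Express responses as 100 times the mean coefficient over those voxels' mean baseline. You now have four gaps, each with a confidence interval, from identical people.

Watch especially what happens when only the outline changes. Take traced minus template for everyone, and compare the groups on that.

If the gap holds, plan with a cautious estimate. If it doesn't, show the range of sample sizes and call her target method-dependent. We have too little evidence to say which outline tells the truth.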